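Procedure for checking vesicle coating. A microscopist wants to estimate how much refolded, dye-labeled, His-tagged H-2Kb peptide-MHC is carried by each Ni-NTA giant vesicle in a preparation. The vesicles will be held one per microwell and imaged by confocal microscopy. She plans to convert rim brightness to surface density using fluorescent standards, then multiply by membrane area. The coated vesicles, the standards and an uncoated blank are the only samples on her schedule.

Class I peptide-MHC of this kind gathers where two coated vesicles touch, even without a receptor, so experiments that interpret contact brightness need a self-adhesion control. With one vesicle per well, there is no second membrane and no contact to draw protein in. The usual calibration applies.

1. Image samples and standards at identical, unsaturated settings, so that their intensities can be compared.
2. Focus on each vesicle's equator, where the rim is sharp and gives the true radius, r.
3. Average around the rim and subtract the blank, which removes signal that does not come from the protein.
4. Convert brightness to dyes per unit area with the standards, correcting for any difference in fluorophore brightness.
5. Divide by the average number of dyes per protein, because a complex need not carry exactly one.
6. Multiply this density by 4πr² to obtain the total for a spherical vesicle.

Keep the schedule as it stands and report these totals as the amount of peptide-MHC per vesicle.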